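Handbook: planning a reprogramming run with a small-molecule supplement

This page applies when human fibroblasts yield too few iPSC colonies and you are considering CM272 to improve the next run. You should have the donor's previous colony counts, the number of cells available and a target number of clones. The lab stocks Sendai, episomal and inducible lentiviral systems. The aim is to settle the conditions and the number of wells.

The usual approach is to pair the best vector with the best enhancer and add spare wells, but spares cannot cover a failure that affects them all. CM272 given after Sendai can eliminate colonies entirely.

1. Settle the vector first, and omit CM272 if it is Sendai. The drug induces interferon response genes, which probably block the RNA replication that sustains factor supply.
2. To use CM272, choose a DNA-based system, where yields can roughly triple. Treat after episomal transfection, or immediately before doxycycline with lentivirus if integration is acceptable.
3. Begin with 200 nM for 48 hours and confirm that cells still divide, because modestly higher doses slow growth.
4. Do not rely on washing the drug out before Sendai. That schedule is untested, and antiviral genes are already active after two days of exposure.
5. Calculate Sendai wells as target colonies divided by untreated colonies per well, plus a margin, since treated wells may contribute nothing.
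6. Confine any test of the pairing to three wells per arm. The warning rests on little evidence, and tracking vector RNA, viability and colonies will show whether it holds in your cells.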